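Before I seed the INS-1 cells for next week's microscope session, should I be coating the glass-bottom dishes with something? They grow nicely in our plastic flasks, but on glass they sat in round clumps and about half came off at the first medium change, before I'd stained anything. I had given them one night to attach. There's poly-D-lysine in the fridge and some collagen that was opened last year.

Yes, coat them. INS-1 cells attach poorly to bare glass, and your poly-D-lysine is a good first choice. Give them longer than one night, too.

1. Cover the glass with 0.1 mg/mL poly-D-lysine in sterile water for an hour at room temperature.
2. Rinse three times with sterile water, since free polymer is toxic, and dry in the hood.
3. Gently pipette the cells into a single-cell suspension and seed about 50,000 to 100,000 per cm² in their usual medium, including the 50 µM 2-mercaptoethanol.
4. Keep the suspension in the glass well for the first hour or two in the incubator, then top up slowly.
5. Allow 48 to 72 hours before imaging. Change solutions by hand, adding warm medium down the wall and leaving a little over the cells.

Small clusters are normal for INS-1, provided the cells flatten at their edges and survive a wash. If they stick but stay round, add laminin over the poly-D-lysine at about 10 µg/mL for two hours at 37°C, without letting it dry. Tissue-culture-treated polymer coverslip dishes are a good fallback if they tolerate your immersion oil. I'd skip the old collagen, which adds an unknown.

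Try a spare dish this week with a mock staining, so you know they'll stay on before your session.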